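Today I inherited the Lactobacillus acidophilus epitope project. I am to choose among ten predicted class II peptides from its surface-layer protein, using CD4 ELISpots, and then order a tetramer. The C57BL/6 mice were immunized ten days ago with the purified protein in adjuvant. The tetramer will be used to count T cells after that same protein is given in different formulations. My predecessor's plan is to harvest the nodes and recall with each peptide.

Is there any reason to distrust ordinary peptide recall here? I would worry if these mice had received whole bacteria. The response could then be spread over a great many proteins, leaving useful epitopes with too few cells to detect. I would deal with that by priming with peptides and recalling with killed organisms.

These animals received one purified protein, though. Their response is already concentrated on its few epitopes, and the cells were primed through processing of the very antigen we will use later. Whether intact bacteria yield the same peptides has no bearing on our question. The existing plan stands.

I will purify CD4 cells from the draining nodes, add irradiated naive splenocytes, and test the ten peptides individually for IFN-γ. The plate also needs intact protein, medium, an irrelevant peptide and ConA, along with cells from adjuvant-only mice. After subtracting background, I will pick a strong, reproducible peptide with one clear binding register. Then I will check its tetramer on protein-immunized and control animals.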